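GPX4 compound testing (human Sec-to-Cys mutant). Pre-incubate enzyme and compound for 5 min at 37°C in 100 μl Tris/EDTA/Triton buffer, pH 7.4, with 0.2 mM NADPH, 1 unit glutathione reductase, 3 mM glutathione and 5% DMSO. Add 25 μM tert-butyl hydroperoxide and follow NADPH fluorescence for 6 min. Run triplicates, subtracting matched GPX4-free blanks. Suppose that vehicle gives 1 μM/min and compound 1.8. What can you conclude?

In this coupled assay, each hydroperoxide reduced produces one glutathione disulfide and consumes one NADPH, so the blank-corrected rate measures GPX4 turnover as long as the reductase keeps up.

A compound could accelerate NADPH loss without acting on GPX4, by oxidising glutathione or NADPH, mimicking a peroxidase or stimulating the reductase. The direct chemical routes also operate in the matched GPX4-free blanks containing compound, and are subtracted. One unit of reductase in 100 μl has a nominal capacity of roughly 10,000 μM/min. Even well below substrate saturation it is in large excess, so stimulating it could not produce an 80% rise.

Optical interference is another possibility, since 0.2 mM NADPH absorbs some of the excitation light and the compound might absorb or fluoresce. However, both reactions start at the same NADPH concentration and consume only a small fraction of it, so the response is nearly linear over the range used. Steady compound fluorescence adds an offset without changing the slope, while quenching would reduce the apparent rate.

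Substrate depletion is somewhat larger. Over six minutes, the enzyme consumes about 6 μM of the 25 μM peroxide with vehicle and 11 μM with compound, in addition to background consumption. Some curvature is possible, but it would affect the faster reaction more and modestly understate the stimulation.

The compound therefore increases the activity of Sec-to-Cys GPX4 about 1.8-fold, to roughly 180% of vehicle, at the tested concentration with tert-butyl hydroperoxide as substrate. It can reasonably be called an activator of this mutant under these conditions. Its potency, its mechanism and its effect on the native selenoenzyme or on phospholipid hydroperoxides are separate measurements.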